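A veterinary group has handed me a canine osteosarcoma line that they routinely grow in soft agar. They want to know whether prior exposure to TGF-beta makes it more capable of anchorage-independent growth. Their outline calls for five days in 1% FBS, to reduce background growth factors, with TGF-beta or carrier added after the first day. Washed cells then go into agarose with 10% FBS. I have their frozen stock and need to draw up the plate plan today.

I should run carrier and TGF-beta arms in both 1% and 10% FBS, starting at seeding. At the very least, their proposed pair needs untreated cells from full serum beside it.

My concern is that days in low serum can leave a competent line almost unable to form colonies, even in full-serum agarose. TGF-beta could then appear to confer an ability that it only protected. Yet comparing low-serum treated cells solely with full-serum controls could conceal its effect. The evidence comes from a single human cancer line, and the threshold is unknown, so I must check these dog cells myself.

First, I will test untreated cells in agar after five days at each serum level. That will guide plating density and imaging. If preculture makes no difference, I can drop back to the group's two arms.

For the main experiment, I will keep attachment and recovery conditions identical within each pair, since a spell in full serum might shift the baseline. All cultures will be washed and collected the same way into 10% FBS, with no size gating, and counted three times.

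Each arm gets three wells of a 96-well plate. Unless the pilot suggests another density, each well will hold 5,000 viable cells in 100 µL of 0.35% low-melting agarose on a 50 µL base of 1% agarose, with 10% FBS throughout.

I will score all wells together between days 10 and 20. Colonies divided by viable cells plated gives efficiency, and TGF-beta minus carrier gives the effect at each serum level. I will avoid fold changes because the denominator may approach zero.

The full-serum carrier wells come first in interpretation. Colonies there, with few from viable low-serum controls, mean that preculture suppressed growth. Failure in both sends me back to viability, the gel, and the stock. If treated cells surpass only the 1% control, I will report an increase limited to that condition. Increases at both levels would justify the wider claim.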